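Can a richer mixture give you less? It does when germinated bottle gourd seeds soak in bacteria that deliver a gene-silencing vector. A fairly dilute suspension silences most seedlings, while the density customary for leaves silences only a minority, possibly because it stresses them or rouses their defences.

A dose chosen to make sure of success can lie well past the peak. Users who bring us mineralised samples should consider this before booking the microscope.

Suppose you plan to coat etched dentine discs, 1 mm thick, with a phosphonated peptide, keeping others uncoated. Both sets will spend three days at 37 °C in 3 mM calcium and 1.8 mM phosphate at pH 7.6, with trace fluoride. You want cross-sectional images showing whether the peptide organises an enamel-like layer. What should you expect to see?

This recipe also relies on one heavy dose, and heavy doses encourage effects that work against the intended one. Read supersaturation for bacterial density, and organised mineral for silenced seedlings. On enamel, baths of about this strength can deposit disordered mineral regardless of coating or trace fluoride, probably because spontaneous precipitation overwhelms the template. Dentine contains much more collagen and may behave differently, but we would suspect two similar, untidy crusts, and a peptide wrongly written off.

Dilution serves for the seeds, but a half-strength mineral bath can still precipitate. Prepare additional coated and uncoated discs in a slow-depositing medium such as artificial saliva, replaced daily. Bring us samples from days three and six, and withhold any negative verdict until the latter. If the bath was hiding a working template, order should appear on the coated saliva discs alone.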